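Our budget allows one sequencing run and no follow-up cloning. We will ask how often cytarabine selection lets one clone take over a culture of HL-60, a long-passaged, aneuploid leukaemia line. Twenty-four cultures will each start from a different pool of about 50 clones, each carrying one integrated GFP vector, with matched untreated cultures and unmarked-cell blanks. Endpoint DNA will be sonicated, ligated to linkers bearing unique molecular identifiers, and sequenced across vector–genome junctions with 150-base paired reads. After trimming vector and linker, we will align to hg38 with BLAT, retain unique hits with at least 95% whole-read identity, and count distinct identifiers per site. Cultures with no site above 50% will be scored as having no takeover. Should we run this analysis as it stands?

Let's see what could make a real takeover look like none. PCR bias is largely handled by the identifiers, and sonication avoids dependence on nearby restriction sites. The blanks reveal background, and the untreated cultures show takeover without drug. Aneuploidy could skew vector copies per cell, which matters near 50%, but a modest gain or loss of copies shouldn't hide an overwhelming winner that keeps its vector.

Now, each clone has just one junction, and it only counts if that junction passes the alignment filter. Would every clone pass? One integrated in a young repeat or segmental duplication may have no unique hit. One beside an HL-60 rearrangement, or in sequence missing from hg38, may fail 95% whole-read identity. Ordinary point variants would be tolerated and paired reads will rescue some repeats, but the remaining failures would remove nearly every read from particular clones.

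Suppose such a clone makes up 80% of a culture, with ten others at 2% each. We discard the winner, the others become 10% each, and we score no takeover. It can go the other way too, with a minor clone promoted above 50%. The untreated match won't reliably expose this, because the same clone is invisible there. And with different pools in all twenty-four cultures, each has its own chance of an unmappable winner.

But do we need genomic addresses at all? We only need to tell about fifty clones apart, and the sequence beside the vector should do that even when it can't be placed. That costs no extra sequencing or cloning.

So I'd keep the run and change the analysis. Group reads by their junction sequence, allowing for sequencing errors and excluding internal vector reads and blank-derived background. Then count identifiers per group and apply the 50% threshold across all genuine junctions, mapped or not, using hg38 only for annotation.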